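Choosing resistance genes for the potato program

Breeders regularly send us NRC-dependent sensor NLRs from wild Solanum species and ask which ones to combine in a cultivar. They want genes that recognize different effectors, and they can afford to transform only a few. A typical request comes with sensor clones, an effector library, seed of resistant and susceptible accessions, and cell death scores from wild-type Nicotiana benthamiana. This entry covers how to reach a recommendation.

The ranking depends on whether the recorded death required an effector. A foreign sensor can activate N. benthamiana's NRC helpers by itself, so a useful gene may appear to recognize everything or be rejected as faulty. Reducing promoter strength may not help.

1. Express each sensor alone in wild-type and nrc2/3/4 plants. Death confined to wild type implicates the resident helpers. Sensors that are quiet and functional in wild type can be screened there.

2. Move affected sensors into the knockout for further assays. This is essential because an added helper does not remove the native ones.

3. Clone the donor's NRCs and their N. benthamiana counterparts under 35S. Test each in the knockout with and without the sensor, starting with donor NRC2 for NRC2-dependent sensors. Keep one that is quiet in both tests, since donor helpers can also cause unwanted death.

4. Check that helper with a known compatible sensor and effector, because an inactive clone would look quiet too.

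5. If the donor tolerates agroinfiltration, screen the library there first. Keeping only effectors that kill resistant but not susceptible accessions reduces the work.

6. Co-infiltrate sensor, chosen helper and one effector per knockout spot. Begin at OD600 0.2 and score after three days. Every test spot needs the helper to signal.

7. Include sensor plus helper to reveal background death, and the known pair plus helper to show that the leaf responds. Repeat hits with an unrelated sensor and the same helper, which should give no death.

8. Shortlist sensors with different confirmed effectors, then infect stable transformants before recommending any. Responding to overexpressed effectors does not ensure protection.

Repeat the pilot for every new sensor. Support for helper replacement is limited, and neither the cause nor the frequency of the mismatch is known.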